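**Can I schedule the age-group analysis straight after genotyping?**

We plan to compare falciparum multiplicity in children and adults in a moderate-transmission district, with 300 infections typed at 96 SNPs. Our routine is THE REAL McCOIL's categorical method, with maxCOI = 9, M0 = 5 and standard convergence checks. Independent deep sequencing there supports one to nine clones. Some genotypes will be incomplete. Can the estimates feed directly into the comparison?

**Best answer**

An inherited upper bound is worth checking, because a fit to incomplete data can drift into values that are permitted but unrealistic. In this method, a generous cap at low transmission can give homozygous single-clone samples very high estimates, especially with many missing or minor-allele calls. The mechanism is uncertain, but such extreme estimates need a cap well above the real range.

Yours has no such surplus. Nine is the highest value supported by independent local data, which is just how the cap should be chosen, and your start lies within it. Lowering it would hide real complex infections.

Keep maxCOI = 9 and M0 = 5 for both age groups, do your normal checks, and schedule the comparison as planned.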